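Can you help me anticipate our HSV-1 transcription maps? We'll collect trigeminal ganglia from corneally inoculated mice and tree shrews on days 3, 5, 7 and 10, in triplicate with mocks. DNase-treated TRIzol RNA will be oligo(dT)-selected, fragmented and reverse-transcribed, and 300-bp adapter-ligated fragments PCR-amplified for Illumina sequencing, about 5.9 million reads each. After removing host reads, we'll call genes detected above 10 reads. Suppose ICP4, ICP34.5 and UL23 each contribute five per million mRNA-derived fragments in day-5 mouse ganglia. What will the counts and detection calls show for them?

If every fragment were recovered equally, five per million at 5.9 million reads would give about 30 reads per gene. Removing host reads doesn't change that number, and counting noise of roughly five or six reads would leave all three comfortably above 10.

However, that margin disappears with only a threefold loss, so base composition matters. UL23 is roughly 65% GC, whereas ICP4 and ICP34.5 are around 80%, with some stretches higher still. Fragments that GC-rich denature incompletely and compete poorly during library PCR against host cDNA, which averages nearer 50%. The disadvantage compounds. As a rough illustration, 15% less yield per cycle over 12 cycles leaves one seventh of the expected representation, turning 30 reads into about four. Reverse transcription and cluster generation can add further losses. The exact penalty depends on your polymerase and cycling, but a loss greater than threefold is likely with ordinary conditions.

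Triplicates won't correct this because each library shares the bias, and mocks contain no viral template to reveal it. ICP4 and ICP34.5 also lie in the inverted repeats, so map to a reference with one copy of each repeat to avoid losing their reads as multi-mappers.

I would use a GC-tolerant polymerase with betaine, longer denaturation and as few cycles as possible. Putting fragmented viral DNA through the same library amplification would measure the regional loss, and GC-optimised RT-qPCR can check the negative calls.

As planned, expect UL23 to be detected, at roughly 20 to 30 reads. ICP4 and ICP34.5 will probably give far fewer, often in single digits, and be called undetected or flicker around the cutoff between replicates. They would look silent on your map even though they contribute just as many starting fragments as UL23.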